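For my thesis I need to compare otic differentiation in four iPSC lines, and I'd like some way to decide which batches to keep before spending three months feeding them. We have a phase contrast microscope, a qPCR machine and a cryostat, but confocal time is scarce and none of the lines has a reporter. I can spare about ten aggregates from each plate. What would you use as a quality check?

I'd use day 3 images and qPCR around day 12 as early warnings, then decide on cryosections at about day 21 to 25. Otic vesicles in sections are the best evidence you can get that early, and they don't need a confocal.

I'd spend the ten aggregates like this, picking them at random:

- From days 0 to 12, photograph the same wells without sacrificing any. Look for uniform size, a translucent surface epithelium and later thickening. On day 3, before aggregates get too dense, measure that layer at three points on each. Aim for a mean of roughly 30 to 42 µm, with thinner suggesting too much BMP4 and thicker too little. Morphology can't confirm otic identity.
- Around day 12, take four as two pools of two. Measure PAX8, PAX2, TFAP2A and CDH1 against two reference genes and that line's undifferentiated cells. Add PAX6 for neural drift and POU5F1 for residual pluripotency. PAX8 rises before PAX2, so retest before rejecting a slow line.
- Around day 21 to 25, fix the other six in 4% paraformaldehyde, cryoprotect in sucrose and embed them in one block. Cut at 12 µm and stain every fifth section for PAX2, SOX10 and E-cadherin. Look for epithelial vesicles positive for all three, as PAX2 alone also marks neural tissue.

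Any widefield fluorescence microscope will do. If you can't borrow one, use chromogenic staining on adjacent sections and view it in brightfield.

As a starting rule, keep batches with otic vesicles in at least three of six aggregates, recheck those with one or two a week later, and drop those with none and weak qPCR. These cutoffs are provisional, so carry the first round through regardless, including poor batches, and see what predicts MYO7A-positive hair cells.

Because you're comparing lines, discarded batches are results too. Apply the same rule to all four, report every failure, and aim for at least three independent differentiations per line, run side by side.

Before the main comparison, titrate one BMP4 lot at 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL, since potency varies between lots, and choose the dose nearest 36 µm on day 3. Healthy lines often share a dose, but try neighbouring doses in each before calling one poor. The thickness target assumes healthy lines as 3,500-cell aggregates in E6 and may not hold in every lab, so check it against your sections.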